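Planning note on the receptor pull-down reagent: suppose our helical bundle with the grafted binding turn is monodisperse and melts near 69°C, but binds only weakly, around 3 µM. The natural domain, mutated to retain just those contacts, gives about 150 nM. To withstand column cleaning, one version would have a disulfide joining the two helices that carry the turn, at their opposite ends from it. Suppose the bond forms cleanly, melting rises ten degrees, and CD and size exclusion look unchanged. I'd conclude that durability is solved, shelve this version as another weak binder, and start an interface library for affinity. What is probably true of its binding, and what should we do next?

The comparison that catches my attention is 3 µM against 150 nM with nominally the same contacts. That twentyfold gap, about 1.8 kcal/mol, suggests that the scaffold presents those contacts less well, so missing side chains are probably not the main problem. Aggregation is unlikely in a monodisperse sample, and a melting point of 69°C makes global unfolding a negligible cost. Neither observation tells us whether the two helices slide or splay, letting the turn spend much of its time in shapes that cannot bind.

That changes how I read the disulfide. You added it for durability, but it also ties together the two helices that position the turn. Helices are fairly stiff, so fixing their far ends can restrict motion at the binding end. Unchanged CD and size exclusion do not argue against this, since helix content and overall size would barely register it. The extra ten degrees does not prove it either, because a crosslink can raise melting simply by constraining the unfolded state.

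Could the bond lock in the wrong geometry? It could, and it would do little if the turn is floppy independently of its helices. Still, clean formation and higher stability suggest that it suits the intended fold.

I therefore think this version probably binds more tightly than its parent, plausibly in the submicromolar range, though my confidence is only moderate and I would not promise 150 nM. Before shelving it or building a library, measure its affinity beside the parent and the pared-down natural domain, including a reduced and alkylated sample to see whether any gain depends on the bond. Then retest binding after your actual cleaning cycle, since hydroxide can destroy disulfides regardless of melting temperature. Start a library only if the measured affinity still falls short.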